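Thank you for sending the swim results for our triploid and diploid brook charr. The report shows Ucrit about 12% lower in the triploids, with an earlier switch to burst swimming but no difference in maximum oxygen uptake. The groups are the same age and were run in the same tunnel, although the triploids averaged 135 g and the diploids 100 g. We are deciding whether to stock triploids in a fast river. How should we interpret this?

I wouldn't reject the triploids on this result, because ploidy and size are confounded. At a similar body shape, a 135 g charr is about 10% longer than a 100 g one, and larger fish normally manage fewer body lengths per second.

The first thing to check is therefore the units. If the 12% is in body lengths per second, the groups are only about 3% apart in centimetres per second, which is what matters against a current. Some ploidy effect could remain, since the larger fish should have been slightly faster. If the gap is already in centimetres per second, the disadvantage is more convincing, provided the tunnel was roomy. Comparing absolute Ucrit at a common length, using the existing records, is the quickest way to find out.

Also check how much of the tunnel's cross section each group filled. Even below the usual 10% limit, faster flow around the body and cramped tail beats can lower Ucrit, and the standard blocking correction may recover only part of that. This could penalise the bulkier triploids more, though the limit for charr is uncertain. If they filled more than about 5%, confirm any remaining gap in a wider tunnel.

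Similar maximum oxygen uptake suggests that oxygen supply wasn't the cause at the test temperature. Earlier bursting could reflect the same size effects, but if it persists at equal length with ample room, it points to less efficient swimming or a lower sustainable speed. Compare condition factor too, as stouter fish may pay more to swim. If the sizes barely overlap, I'd test 12 to 15 fish per group, matched for length.

For stocking, a modest Ucrit deficit is unlikely to be decisive where there are pools, boulders and slack margins, since charr spend much of their time sheltering from the main current. Summer temperature would concern me more, because triploid salmonids tend to cope less well with warm water and low oxygen.

If the river stays cool and has refuges, I'd make a marked trial release at moderate flow and check retention after a few months. If it regularly approaches 20 °C or offers little shelter, retest at summer temperature first or choose a cooler, gentler reach.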